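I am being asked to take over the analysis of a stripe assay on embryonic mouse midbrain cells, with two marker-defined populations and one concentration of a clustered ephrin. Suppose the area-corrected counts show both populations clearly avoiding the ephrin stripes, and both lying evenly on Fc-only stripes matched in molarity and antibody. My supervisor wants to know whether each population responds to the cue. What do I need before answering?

A single coating can mislead when a population spreads evenly on it. Striatal neurons do that on an EphB1-Fc coating that repels interneurons, although they accumulate on a stronger one.

Here, though, I would have no even spread on the cue to interpret. Each population shows a clear preference, and the matched controls show none. A higher dose couldn't undo that evidence of a response. I'll tabulate the area-corrected counts for each population beside its control and report that both avoid the ephrin at this concentration. One coating is enough.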